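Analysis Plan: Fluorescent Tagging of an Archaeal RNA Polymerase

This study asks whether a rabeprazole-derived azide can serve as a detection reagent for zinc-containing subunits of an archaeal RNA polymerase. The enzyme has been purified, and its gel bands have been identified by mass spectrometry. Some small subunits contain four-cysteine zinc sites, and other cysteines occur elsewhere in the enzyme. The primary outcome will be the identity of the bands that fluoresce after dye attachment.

Assignments will rest on reactions containing N-ethylmaleimide (NEM) from the moment of probe addition. Samples blocked only afterwards cannot establish the initial site, because thiol-disulfide exchange can erase or redistribute the tag. Concurrent NEM suppresses this exchange, while metal-coordinated cysteines mostly remain unalkylated and reactive towards the probe.

Enzyme in pH 7.5 buffer lacking reductants and chelators will receive 2 µM azide simultaneously with 0, 1, 10 or 50 mM fresh NEM. Labelling will last 10 minutes at room temperature, followed at once by copper-free click chemistry and non-reducing electrophoresis. The series is necessary because the benefit is unverified for this enzyme. The lowest concentration producing sharp, selective bands will define the primary condition.

A band will count as a candidate target if it persists or strengthens with NEM, is absent with the non-activatable thioether, and disappears on reduction. Labelling must also fail in 2.5 mM EDTA plus 1% SDS. Bands seen only without NEM will remain unassigned, since they could reflect transferred label, free-cysteine targets or easily alkylated zinc sites. Intensities will not be converted to occupancies.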